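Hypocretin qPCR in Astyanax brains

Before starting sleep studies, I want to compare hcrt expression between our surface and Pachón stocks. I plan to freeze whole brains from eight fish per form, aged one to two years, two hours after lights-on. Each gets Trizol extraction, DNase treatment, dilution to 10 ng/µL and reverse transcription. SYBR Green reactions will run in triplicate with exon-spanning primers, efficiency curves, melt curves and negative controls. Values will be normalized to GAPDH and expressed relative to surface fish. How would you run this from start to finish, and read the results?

Normalization cancels only what the two forms share. They differ metabolically, so GAPDH could differ too, but faking a twofold hcrt change would take a full cycle's shift. That is unlikely in brains from identically fed fish, and your fixed RNA input lets you check raw GAPDH Cq directly, ideally alongside rpl13a.

Brain composition also differs. Pachón fish have a smaller optic tectum, so hypothalamic transcripts form a larger share of whole-brain RNA whichever reference you use. I'd roughly estimate 10–30% enrichment, which matters only for a small difference. Primer-site polymorphisms could also bias one form, but matching sequences and efficiencies in both stocks settles that.

Go ahead as planned. Match feeding and sex balance, dissect quickly with the hypothalamus intact and consistent boundaries, and freeze immediately. Process both forms together, check RNA integrity, include no-RT and no-template controls, and require single melt peaks and efficiencies around 90–110%. Average the triplicates, compare ΔCq across the eight fish per form, and report fold change relative to surface fish. I expect higher hcrt in Pachón. Roughly twofold or more with steady GAPDH is a real difference in morning whole-brain abundance, though it won't distinguish more neurons from more transcript per neuron.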